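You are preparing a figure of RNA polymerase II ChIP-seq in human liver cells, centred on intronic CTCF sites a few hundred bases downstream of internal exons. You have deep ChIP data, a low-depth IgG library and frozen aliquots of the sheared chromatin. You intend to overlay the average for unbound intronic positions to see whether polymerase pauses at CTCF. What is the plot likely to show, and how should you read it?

Expect a two- to threefold rise at the CTCF sites. It occurs because they are already over-represented in input chromatin, for reasons that remain unsettled. The unbound overlay makes this look like pausing. Neither deduplication nor mappability correction removes it, and low-depth IgG can appear flat while it is present.

To find out whether anything lies beyond that background, work through these steps.

1. Make an input library from a frozen aliquot, matching the ChIP's protocol and approximate depth. Everything else depends on this library.
2. Give each CTCF site an unbound partner in the same transcript, at the same distance from a splice site.
3. Discard duplicate reads, and draw four curves showing ChIP and input at sites and partners.
4. Calculate ChIP reads per input read in every bin for each group.
5. For a workable significance test, put each bin's four summed counts in a two-by-two table and apply Fisher's exact test.
6. Shuffle site and partner labels to estimate the false-positive rate. Stop once the cumulative fraction of P-values below 0.01 moves by less than 0.001 for 10 iterations running.

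The CTCF bump should vanish from the ratio, whereas the real polymerase peak at transcription start sites should persist. Division might hide a weak signal, although nascent transcription in mouse fibroblasts shows no peak at these CTCF sites either. You can check your own cell type with sense-strand GRO-seq.

If you cannot obtain adequate input, label the bump read accumulation of undetermined origin. If input rises as much as ChIP, report no detectable enrichment beyond input, which leaves room for binding at a few loci. If input dips beneath flat ChIP, suspect false enrichment. If ChIP rises further than input, immunoprecipitation bias remains possible, so keep pausing out of the legend unless a GRO-seq peak coincides.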